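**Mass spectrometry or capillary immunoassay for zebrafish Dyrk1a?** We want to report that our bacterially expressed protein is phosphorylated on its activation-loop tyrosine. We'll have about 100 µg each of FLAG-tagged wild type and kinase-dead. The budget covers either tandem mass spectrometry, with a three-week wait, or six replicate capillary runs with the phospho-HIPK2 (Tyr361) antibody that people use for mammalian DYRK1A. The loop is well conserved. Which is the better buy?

**Best answer:** Ask how each option would identify the position. The immunoassay relies on an all-or-nothing comparison, in which one sample can modify itself at many places and the other at none. Recognition of the wrong place then passes the test as easily as recognition of the right one, however often you repeat it.

Your six runs could all show a sharp wild-type peak and a flat kinase-dead trace, with part of that peak coming from outside the loop. You would be reporting a residue that you hadn't identified.

With mammalian DYRK1A from bacteria, this antibody still gives a band after the target tyrosine is mutated (Y321F), probably because it binds other autophosphorylated tyrosines. Conservation and customary use therefore don't establish specificity. I can only suspect the same of fish protein in a capillary. Testing that would take the matching tyrosine-to-phenylalanine mutant, with a general phosphotyrosine antibody to show that it remains active. Without it, your peak means only tyrosine autophosphorylation.

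Buy the mass spectrometry. Tell the facility which residue matters, and ask for fragment ions that place the phosphate on that tyrosine, since a peptide's mass alone won't distinguish it from neighbouring sites.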